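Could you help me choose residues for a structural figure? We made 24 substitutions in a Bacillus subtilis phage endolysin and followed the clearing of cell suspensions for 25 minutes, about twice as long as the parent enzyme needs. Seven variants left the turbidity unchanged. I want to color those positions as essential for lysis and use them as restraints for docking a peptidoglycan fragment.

Retest those seven before docking. Impaired endolysins can lag for over an hour and then lyse rapidly, so your restraints might mark dispensable residues. Run them beside the parent at equal concentration, with enzyme-free controls, for at least three hours, extending any unfinished curves.

Correct for control decay and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with plateaus A1 and A2, midpoint t0 and width τ. Color one structure by lag, t0 − 2τ, and another by maximal rate, (A1 − A2)/(4τ). Choose restraints only then, labeling flat traces with the time and dose tested.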